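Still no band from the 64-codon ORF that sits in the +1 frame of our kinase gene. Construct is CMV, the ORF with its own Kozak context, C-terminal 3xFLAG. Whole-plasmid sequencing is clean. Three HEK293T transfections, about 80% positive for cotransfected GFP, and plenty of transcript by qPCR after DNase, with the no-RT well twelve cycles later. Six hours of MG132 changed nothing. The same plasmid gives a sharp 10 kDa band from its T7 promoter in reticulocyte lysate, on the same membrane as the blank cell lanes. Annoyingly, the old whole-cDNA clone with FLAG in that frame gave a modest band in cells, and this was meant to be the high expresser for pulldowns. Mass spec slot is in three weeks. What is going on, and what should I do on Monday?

My best bet is that you removed upstream sequence that helps ribosomes use this start. Some internal ORFs get scanned past with only their Kozak context, yet translate well in lysate. How often is unclear, so test it.

On Monday, clone everything from the old cDNA's 5′ end through the FLAG stop. Order a version with the upstream ATGs mutated too, which may yield more. Compare protein and RNA with your current construct by plasmid transfection, since lysate can reverse the ranking.

Cryptic splicing could also remove the start or FLAG while sparing your qPCR amplicon. Run RT-PCR from just after the CMV transcription start to just before the polyadenylation site, alongside plasmid and no-RT controls, and sequence the products. If they are spliced, recode the sites synonymously and check with a splice predictor. You needn't preserve the kinase frame. Also remove any ATG between the CMV and T7 starts, which would divert ribosomes only in cells.

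Next, cotransfect untagged kinase to test for stabilization, since MG132 doesn't exclude other degradation routes. Run the old clone's product beside the lysate band too, as a larger size could mean you trimmed off the real start. Lyse directly in hot SDS buffer to catch insoluble peptide.

Meanwhile, protect the slot by scaling up the old clone, starting with about five 15 cm dishes per replicate and an untagged control. A modest band is often enough for mass spec, so use that clone if nothing better expresses by day ten.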